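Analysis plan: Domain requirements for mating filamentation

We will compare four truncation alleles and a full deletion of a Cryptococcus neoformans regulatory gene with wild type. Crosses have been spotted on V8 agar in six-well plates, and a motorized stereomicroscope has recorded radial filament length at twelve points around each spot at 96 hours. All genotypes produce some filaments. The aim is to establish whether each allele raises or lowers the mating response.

Radial length will be secondary, because derepressed crosses can filament early yet finish with thinner fringes. Direction will come from diluted, count-matched mixtures spread thinly on V8-coated slides and imaged at about 8–9, 18 and 44 hours. We will record onset and filaments per microcolony in sparse interior fields of similar density. Earlier onset with higher counts will indicate lost repression, whatever the fringe shows. Later onset with lower counts will support a reduced response. Because findings differ between laboratories, we will check for the reversal using parallel spots.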